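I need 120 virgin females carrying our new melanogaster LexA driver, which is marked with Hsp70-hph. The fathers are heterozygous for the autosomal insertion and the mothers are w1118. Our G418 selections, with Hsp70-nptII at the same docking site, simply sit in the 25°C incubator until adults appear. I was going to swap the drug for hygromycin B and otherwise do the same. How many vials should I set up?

**Best answer:** Heat shock the vials during development, and run a pilot before fixing their number. Uninduced Hsp70 can support G418 selection yet leave hph carriers vulnerable at the very same site. Reducing the hygromycin to save them risks escapers.

Start three pairs per vial on day 0. On days 1, 3, 5 and 7, immerse the vials three-quarters deep in 37°C water for 30 minutes, then return them to 25°C. Clear the parents after the last shock and count adults through day 21.

Pilot your cross and plain w1118 on vehicle and several doses, heated and unheated, with four vials each. You want the lowest dose that kills all w1118 while the cross gives about half the yield of equally heated vehicle vials. Check survivors by PCR. This also reveals how much induction matters in your line, which is worth knowing because the hygromycin evidence covers only one cassette and site.

Then calculate vials as 120 ÷ (heated vehicle yield per vial × ¼ × fraction of carriers surviving). Add spares for missed virgins and infertile crosses.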